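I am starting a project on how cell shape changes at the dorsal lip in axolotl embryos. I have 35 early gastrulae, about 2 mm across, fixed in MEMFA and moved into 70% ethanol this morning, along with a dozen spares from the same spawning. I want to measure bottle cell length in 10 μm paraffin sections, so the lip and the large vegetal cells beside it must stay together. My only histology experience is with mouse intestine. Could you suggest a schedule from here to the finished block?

Plan around an overnight stay in xylene, because these embryos are packed with yolk. Mouse histology teaches you to keep xylene brief to avoid brittleness, but yolky early Xenopus embryos are reported to cut better after long clearing. One possible reason is that yolk gives up alcohol slowly, and leftover alcohol keeps wax out.

Complete 24 hours in 70% ethanol. Give the embryos one hour in absolute ethanol and one hour in absolute isopropanol, then **12–16 hours in pure xylene** at room temperature. The next morning, infiltrate with paraffin at 65°C for one hour, embed and cut.

The support is qualitative and comes from Xenopus, so treat this as a starting point for your larger embryos. Process the spares first, clearing half for 30 minutes and half overnight with everything else the same. Compare the fraction of intact sections per embryo, looking closely at the lip and vegetal mass. If the centres are soft or drop out, investigate incomplete dehydration, clearing or infiltration before you reduce the xylene time.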